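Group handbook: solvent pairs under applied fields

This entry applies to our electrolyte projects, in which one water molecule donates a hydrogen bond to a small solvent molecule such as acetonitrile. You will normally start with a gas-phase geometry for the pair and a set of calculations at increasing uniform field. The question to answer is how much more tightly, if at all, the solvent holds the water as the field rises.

Report the binding energy against monomers in the same field. Contact length can stay flat as binding grows, and the contact force constant gives well curvature rather than depth.

1. Optimize the pair and calculate harmonic frequencies at every field, using CCSD/aug-cc-pVTZ. Point the field along the donor bond toward the acceptor, turn off automatic reorientation and keep one conformer, so that the points are comparable.

2. Optimize water and solvent separately at every field, with dipoles aligned. Never skip this step, because zero-field references turn each molecule's own field stabilization into apparent binding.

3. Calculate triple- and quadruple-zeta CCSD(T) energies. Extrapolate the correlation part as (64E₄ − 27E₃)/37 and add the Hartree–Fock energy, which reduces basis set error.

4. Plot D(F) = E_water(F) + E_solvent(F) − E_pair(F). Higher values mean tighter binding. Note that D includes the cost of distorting and turning the monomers.

5. Find the donor O–H stretch from its displacements and plot Δν = ν(F) − ν(0). An increasing red shift and a longer O–H bond support strengthening. Calculate isolated water's shifts too, since the field alone moves frequencies. Avoid bends, which can shift either way.

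6. Plot Δν against D and follow D where they diverge. Expect qualitative agreement above about 0.5 V/Å, but near that field a red shift can accompany unchanged or slightly weaker binding.

7. Check the mechanism using symmetry-adapted perturbation theory with the field on. Compare its total with the coupled-cluster interaction energy of monomers frozen as they sit in the pair, since both omit the relaxation included in D.

This guidance rests on a few isolated dimers, so find the onset for each new pair and do not assume it holds in liquid electrolyte. Inspect each run, because floppy pairs can become unstable, opposing fields reorient pairs, and convergence may fail beyond about 1.5–2.5 V/Å.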